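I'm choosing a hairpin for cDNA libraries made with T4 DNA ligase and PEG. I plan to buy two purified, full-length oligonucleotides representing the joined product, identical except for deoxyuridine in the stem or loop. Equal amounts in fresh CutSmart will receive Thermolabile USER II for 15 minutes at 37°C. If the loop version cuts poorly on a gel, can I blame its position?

Yes, and the reasoning is short. Weak enzyme activity always raises the question of what came along with the substrate, since residues from earlier steps can imitate a poor substrate. Solvent left in blood extracts probably slows the enzyme used to measure oxidised glutathione in this way.

Such interference needs something to carry over. In a heated ligase/PEG reaction, USER II cleaves only about 10% of ligated product, which is why real ligations are column-purified first. Your molecules are made by synthesis and never enter that mixture.

Digest them directly as planned, and compare each intact band with its untreated lane. A deficit confined to the loop version reflects position, and agrees with the known advantage of the stem, so choose the stem design.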